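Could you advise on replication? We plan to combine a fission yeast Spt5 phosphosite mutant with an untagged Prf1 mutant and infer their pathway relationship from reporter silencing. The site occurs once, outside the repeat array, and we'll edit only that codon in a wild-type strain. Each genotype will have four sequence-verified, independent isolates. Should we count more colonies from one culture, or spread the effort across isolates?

A stray mutation in one clone is the usual fear, but your independent isolates cover that.

Double mutants involving modification sites in repetitive proteins can hide a more systematic problem. Building the allele sometimes shortens the array, which can weaken buffering and turn epistasis into strong synergy. That happens with seven-repeat Spt5 phosphosite alleles and the Prf1 phospho-binding mutant, and replication only reproduces the misleading answer.

It takes a rebuilt, shortened array, though, and your single-codon edit never touches the array. Go ahead with the ordinary four genotypes, and spread the counting across isolates, treating each as a biological replicate. With negligible background and single-mutant frequencies a and b, compare the double with a + b − ab for independence and the larger single for epistasis. Report uncertainty, since those predictions lie close together at low frequencies.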